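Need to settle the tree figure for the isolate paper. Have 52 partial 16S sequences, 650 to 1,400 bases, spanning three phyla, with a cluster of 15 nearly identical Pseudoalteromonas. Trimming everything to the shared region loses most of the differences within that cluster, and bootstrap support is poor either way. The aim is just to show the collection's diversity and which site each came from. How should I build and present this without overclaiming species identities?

I'd use one maximum likelihood tree, keep the full usable length of each sequence, and show the Pseudoalteromonas as an unresolved group. Even complete 16S often can't separate species in that genus, and your aim doesn't require it.

1. Trim poor-quality ends and add the nearest type strains from EzBioCloud.
2. Align with SINA or MAFFT, treating absent ends as missing data. Check that the short reads cover a common region.
3. Run IQ-TREE with automatic model selection and 1,000 ultrafast bootstraps, showing only values of 95 or more. Root on an archaeal outgroup, or state that midpoint rooting is for display.
4. Label isolates by genus and strain code, bracket the phyla, and add site symbols in iTOL.
5. Collapse the Pseudoalteromonas into a wedge labelled with isolate counts per site.
6. Put the expanded tree, accessions, read lengths and closest type strain identities in the supplement.

The legend could say, "Isolates were assigned to genera using partial 16S rRNA gene sequences (650 to 1,400 bases); relationships within Pseudoalteromonas were unresolved."

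If short reads land oddly, build a backbone from the long sequences and place them onto it with EPA-ng. If comparing sites is the main message, a bar chart of genera per site may make a clearer main figure.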